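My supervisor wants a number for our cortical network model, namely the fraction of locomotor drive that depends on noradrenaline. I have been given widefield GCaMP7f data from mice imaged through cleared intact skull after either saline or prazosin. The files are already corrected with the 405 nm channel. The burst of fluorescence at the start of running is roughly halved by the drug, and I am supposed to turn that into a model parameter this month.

I should image matched GFP-only mice under both saline and prazosin before fitting anything. With this skull preparation, blood absorption can create an onset burst and a gradual fall without any indicator. Prazosin acts on vessels too, so it might be shrinking an artifact. The 405 nm step offers no guarantee, since violet and blue light interact differently with blood and tissue.

The controls need our surgery, expression pattern, optics, dosing and processing. For each region and treatment, I will select onsets of similar speed, check the corrected GFP early and late, and calculate

D = GCaMP ΔF/F − GFP ΔF/F.

My provisional fraction is then 1 − D(prazosin)/D(saline), bootstrapped over mice and then onsets. It means little unless D(saline) is clearly positive, and it stays approximate because the groups differ in brightness and background. I would like spike recordings to confirm it.

Glass windows would remove most of the fast contamination, though the slow component would remain. If the controls cannot be done this month, I will leave the parameter free.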